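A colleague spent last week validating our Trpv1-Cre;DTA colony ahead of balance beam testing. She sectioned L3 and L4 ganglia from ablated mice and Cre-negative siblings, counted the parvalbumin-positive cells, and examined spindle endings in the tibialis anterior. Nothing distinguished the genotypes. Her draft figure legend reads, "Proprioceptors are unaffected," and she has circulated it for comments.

Every sample here mainly reports on the leg, yet the proprioceptors that Trpv1-Cre reaches through embryonic expression supply the back. Back-type cells form about a tenth of L3-L4 proprioceptors, so losing half would lower her count by only 5% and leave the tibialis looking normal.

She should add three sibling comparisons: parvalbumin neurons per T6-T9 ganglion, total innervated spindles and tendon organs in matched erector spinae regions, and VGLUT1 contacts on median versus lateral column motor neurons. Until then, her legend should claim sparing only for hindlimb proprioceptors.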